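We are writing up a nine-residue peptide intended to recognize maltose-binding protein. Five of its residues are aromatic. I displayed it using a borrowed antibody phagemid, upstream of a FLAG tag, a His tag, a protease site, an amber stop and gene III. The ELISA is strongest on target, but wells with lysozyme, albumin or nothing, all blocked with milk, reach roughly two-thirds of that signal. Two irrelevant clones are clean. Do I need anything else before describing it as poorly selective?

You need one more construct, because every measurement so far describes the peptide attached to a long run of tags. That combination can adhere to blocked wells even if the peptide discriminates well. All your decoy wells contain milk, so they may be reporting one shared background. The irrelevant clones cannot settle this, since neither carries your peptide.

1. Reclone by inverse PCR so that the signal peptide is followed by your peptide, three alanines and p3. Leave out the amber stop, and add no flexible spacer.
2. Adjust the existing and trimmed phage to the same virions per milliliter, and do likewise for insert-free phage from each backbone.
3. Dilute all four across target wells and milk-only wells, then develop with an antibody against the phage coat.

Retained target signal with reduced background means the original format understated selectivity. Repeat your decoy panel with the trimmed clone and confirm with synthetic peptide. Unchanged background points toward plastic or blocker binding, while lost target signal warrants a longer spacer. How widely this artifact occurs is unknown, so wait for the comparison before wording your conclusion.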